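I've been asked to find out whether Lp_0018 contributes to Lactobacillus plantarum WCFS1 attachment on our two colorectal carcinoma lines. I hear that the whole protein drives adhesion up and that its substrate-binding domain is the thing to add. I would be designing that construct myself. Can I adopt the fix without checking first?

I can adopt the strategy, yes. Whole Lp_0018 tethers bacteria to carcinoma cells, giving roughly ten to thirty times the adhesion at 10 µg/ml. The domain alone doesn't bind bacteria or cause that rise.

My particular boundaries still need checking, though: bacterial binding must be gone and host binding preserved. Even then, I should expect only partial inhibition, and one of my lines could show none.

I'll make the domain, do both binding tests, and recut if necessary. Then I'll run it beside whole protein and albumin, all at 10 µg/ml.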